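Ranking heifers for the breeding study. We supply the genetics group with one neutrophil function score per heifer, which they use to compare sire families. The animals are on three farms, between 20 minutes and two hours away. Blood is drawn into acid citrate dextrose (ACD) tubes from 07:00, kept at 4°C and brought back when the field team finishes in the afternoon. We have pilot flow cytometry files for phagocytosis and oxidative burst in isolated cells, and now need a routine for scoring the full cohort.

Start isolation within three hours of bleeding, which means sending the blood ahead of the team. Neutrophils enter apoptosis even when chilled. Expect about nine in ten to be viable up to three hours, about eight in ten at six, and a third or more to be apoptotic by twelve. ACD preserves them no better than EDTA. Burst also falls, so a family bled early or housed far away could rank poorly because its blood waited.

1. Calculate each farm's bleeding window as 180 minutes minus packing, travel, handover and a margin. With 120 minutes of driving and 30 for the rest, only 30 remain. Count from the first heifer, because her tube waits longest.
2. Book a driver for each batch that fits the window. If too few animals fit, isolate on the farm.
3. Record bleeding and isolation times for every tube, and balance delays across families. Measured phagocytosis can shift even within three hours.
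4. Stain each preparation with a granulocyte marker, annexin V and propidium iodide. Exclude only debris by scatter, because tight gates hide dying cells. Divide double-negative neutrophils by all neutrophils to obtain viability. Dye exclusion alone would count early apoptotic cells as alive.
5. Fix and report the glucose concentration in the medium, since glucose raises burst and could mask a weak response.
6. Before scoring the cohort, process paired tubes immediately and at the longest planned delay. Count the preparations reaching 80% viability, because a good mean can conceal failures.
7. Plot scores against delay before releasing them. Leave out pilot scores from blood held until afternoon, and resample those heifers.

The three-hour limit is a working rule based on few healthy heifers. Extend it only if your own paired tubes show that longer storage works.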